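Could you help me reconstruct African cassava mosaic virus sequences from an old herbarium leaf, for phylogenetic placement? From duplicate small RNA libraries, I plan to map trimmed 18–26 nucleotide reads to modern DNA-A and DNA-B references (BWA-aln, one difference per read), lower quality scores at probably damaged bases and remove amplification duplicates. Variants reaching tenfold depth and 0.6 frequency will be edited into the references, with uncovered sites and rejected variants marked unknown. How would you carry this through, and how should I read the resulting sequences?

The mapping step selects reads as well as placing them. A read carrying a true variant has spent its one permitted difference, so another variant or a damaged base excludes it. At an illustrative 3% divergence, roughly half of the 22-nucleotide reads spanning a variant would still map, falling to roughly a tenth at 10%. Abundant viral small RNAs can absorb the first loss, while divergent patches may drop out. Because uncovered sites and rejected variants become unknown, reference choice should mainly alter completeness. Changing the placement would require losing much of the informative variation, which is unlikely with a close reference and good coverage.

Duplicate removal also discards independent molecules, since small RNAs often share ends. Collapsing by start and strand caps depth at roughly 40 to 50, which leaves tenfold attainable but costs some weakly covered sites.

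Drying and storage can introduce C-to-U changes. Lowering quality scores cannot rescue unmapped reads, but scattered damage is very unlikely to reach 0.6 frequency at tenfold depth, provided the caller uses the revised scores.

The plan can therefore proceed. Trim and map each library separately, padding the circular references across their origins and flagging reads ambiguous between the DNA-A and DNA-B common regions. Rescale, deduplicate and compare calls before pooling, then apply the stated thresholds and masks. Flag reference-matching sites below tenfold depth too, since they otherwise pass on less evidence than variants. Remap to the edited sequence before final masking to recover additional reads, and repeat from a second reference to identify unstable calls.

Read the results as partial majority consensuses of the historical viral population, suitable for placing DNA-A and DNA-B separately after recombination screening. Unknown sites are missing data, not deletions. Indels and clustered substitutions will be underrepresented, so branch lengths may be somewhat short, while broad placement should hold.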